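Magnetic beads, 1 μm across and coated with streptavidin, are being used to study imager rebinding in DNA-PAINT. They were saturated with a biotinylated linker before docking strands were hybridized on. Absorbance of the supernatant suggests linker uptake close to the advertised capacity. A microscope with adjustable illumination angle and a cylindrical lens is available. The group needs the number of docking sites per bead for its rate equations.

The telling detail is that docking strands were added to an already saturated linker layer. Such beads can present hundreds of usable sites despite a capacity near 300,000.

**1. Does the absorbance settle the number?**

No. It counts linker whether or not an imager ever binds there. Crowding might hinder docking strands or imagers, but neither explanation is tested, and the evidence comes from a single bead product.

**2. What should the group measure?**

They should count individual binding events over each entire bead, using inclined illumination and astigmatism. Starting settings are 500 pM imager, 100 ms frames and 30 minutes, with less imager if spots overlap. Localizations at one position in consecutive frames form one event. Noncomplementary beads reveal the background.

**3. How do events become sites?**

Simulate beads with various site numbers, using binding rate k_on × c and the imager's off-rate, then read each observed total backward through the resulting curve. As a check, 450 events would imply about 450/0.9 = 500 sites for k_on = 10⁶ M⁻¹ s⁻¹. Confirm stability at another concentration, report the distribution as origami-equivalent accessible sites, and retain that on-rate in the equations.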